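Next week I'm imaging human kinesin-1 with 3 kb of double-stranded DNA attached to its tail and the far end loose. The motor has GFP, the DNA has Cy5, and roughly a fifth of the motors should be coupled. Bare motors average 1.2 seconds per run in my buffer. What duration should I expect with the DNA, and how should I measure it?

Plan for roughly 1.6 to 1.8 seconds, and record long enough to capture the tail if the mean doubles. Drag is negligible, but slowly diffusing DNA probably lets a detached motor rebind between frames, merging runs.

Score Cy5-positive runs separately, since the uncoupled majority would swamp them. Fit both groups with one minimum duration and bootstrap the ratio of means. In τ_cargo = τ_bare/(1 − p), an unseen rebinding probability of one third gives a 50% increase. The evidence is thin, so check whether shorter DNA or higher salt shrinks your ratio.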